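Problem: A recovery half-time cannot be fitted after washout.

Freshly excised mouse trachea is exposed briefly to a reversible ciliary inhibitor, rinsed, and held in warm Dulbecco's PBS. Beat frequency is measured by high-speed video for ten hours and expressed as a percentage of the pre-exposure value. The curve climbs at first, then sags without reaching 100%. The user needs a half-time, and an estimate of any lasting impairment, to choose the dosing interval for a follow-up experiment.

Likely cause: The baseline is moving. Trachea slows over hours in glucose-free PBS even without an inhibitor, so the curve mixes recovery with decline. A more elaborate fit cannot separate the two without controls.

Remedy:

1. Repeat the experiment in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. One liter takes 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose. This supports beating for up to 12 hours with no added calcium, magnesium or buffer. Supply calcium or buffer if the inhibitor's action depends on extracellular calcium or controlled pH.
2. Dissect, rinse and image in the same solution, holding tissue at 37–37.5 °C without added CO₂. Cold saline rinses and long refrigeration both reduce the number of beating cells.
3. Take a sham-exposed segment from each animal through identical rinses. Glucose replaces the decline with a rise of about a third, so a return to the starting frequency may still be incomplete recovery.
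4. At each time, record both segments for one second at about 300 frames per second. Calculate R(t) as treated frequency divided by sham frequency.
5. Fit R(t). The half-time is when R has moved halfway from its washout value to its plateau. A plateau below 1 suggests impairment lasting through the session.
6. Add ten-second recordings at 30 frames per second to count active cells and follow 1 µm beads. Net displacement divided by path length is above 0.9 in fresh tissue and near 0.2 for Brownian motion. Normal frequency in a few remaining cells is not recovery.

Verification: The bath rests on sparse evidence, confined to frequency in fresh mouse tissue. Run untreated segments for the whole ten hours in it and in L-15 with 10% fetal bovine serum, and compare drift, flow, viability and pH. Some upward drift is expected in both.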